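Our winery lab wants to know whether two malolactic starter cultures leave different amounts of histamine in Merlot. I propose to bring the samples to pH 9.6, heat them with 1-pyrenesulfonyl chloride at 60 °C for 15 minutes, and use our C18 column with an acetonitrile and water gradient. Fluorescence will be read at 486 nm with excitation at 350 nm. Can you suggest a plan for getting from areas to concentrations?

Expect three histamine peaks, several minutes apart overall and all fully labelled. A mixed standard alone would make two look like contaminants, since putrescine, cadaverine, spermidine and spermine each appear only once.

Begin with separate amine standards, including two strengths of histamine, and a reagent blank. Search the full trace for peaks that follow histamine strength and are missing from the blank. Confirm that they share the doubly labelled mass, [M+H]+ at m/z 640–641.

Next, tune the gradient so that cadaverine and the histamine peak just behind it reach a resolution of at least 1.5.

Then combine the three areas in every calibrant and wine. The combined area is linear with concentration, though nobody can yet promise that it works better than one peak. Check linearity and injection precision, expecting roughly 4% RSD.

Spike wine from each culture to check slopes and peak proportions against the standards. Altered proportions could skew the sum if the peaks differ in response. If both agree, compare the cultures using concentrations from the combined areas.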